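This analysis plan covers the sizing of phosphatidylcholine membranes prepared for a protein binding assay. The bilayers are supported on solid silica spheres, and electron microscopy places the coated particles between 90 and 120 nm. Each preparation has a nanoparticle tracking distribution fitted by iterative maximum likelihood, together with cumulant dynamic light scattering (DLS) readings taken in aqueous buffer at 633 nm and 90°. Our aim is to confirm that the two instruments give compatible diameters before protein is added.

Intensity conversion can understate the width of broad, hollow vesicle populations, probably because their scattering weight peaks and then collapses within the sampled sizes. Our particles have solid cores and span only 90–120 nm. Their first scattering minimum lies near 480 nm, and the weight increases smoothly throughout their range. We will therefore convert in the standard way.

1. For each bin diameter dᵢ, we will set xᵢ = qdᵢ/2, using the scattering vector q = 0.0187 nm⁻¹.
2. Treating the particles as approximately homogeneous spheres, we will weight each count Nᵢ as Wᵢ = Nᵢdᵢ⁶[3(sin xᵢ − xᵢ cos xᵢ)/xᵢ³]².
3. We will compare the predicted diameter, ΣWᵢ/Σ(Wᵢ/dᵢ), with the cumulant diameter across replicates.

For such a narrow population, conversion should shift the mean only slightly. Because the optical model is approximate, we will also compare the number-weighted mean with DLS across preparations, labelling each weighting. A substantially larger DLS diameter will lead us to look for clumping and to check both instruments with size standards.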